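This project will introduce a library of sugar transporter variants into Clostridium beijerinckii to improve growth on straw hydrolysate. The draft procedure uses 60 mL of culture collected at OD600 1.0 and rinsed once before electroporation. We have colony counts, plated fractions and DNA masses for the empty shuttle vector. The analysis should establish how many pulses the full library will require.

Collection at OD600 1.0 stands out, because the related C. acetobutylicum can transform far better when harvested young. Before budgeting pulses, we will therefore grow 300 mL, collect at OD600 0.2–0.25 and wash twice in chilled anaerobic buffer. The benefit is inconsistent between laboratories and may not cross species, so we will also test OD600 0.5 and 1.0, matching washes, final cell concentration and recovery time. We will calculate efficiency as colonies/(micrograms × fraction plated). Required pulses will equal the target clone count divided by the best preparation's yield per pulse.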